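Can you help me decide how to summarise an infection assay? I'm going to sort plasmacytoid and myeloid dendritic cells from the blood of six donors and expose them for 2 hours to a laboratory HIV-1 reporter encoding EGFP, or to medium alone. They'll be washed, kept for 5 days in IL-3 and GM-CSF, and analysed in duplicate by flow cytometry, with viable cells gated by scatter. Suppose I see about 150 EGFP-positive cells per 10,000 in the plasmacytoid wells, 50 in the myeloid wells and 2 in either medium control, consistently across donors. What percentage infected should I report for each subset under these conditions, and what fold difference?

I picture what one of these dendritic cells goes through. For two hours it samples the inoculum, taking up virions and perhaps some EGFP left over from the producer cells. Could that make it green without infection? The medium control would not tell me, since it never meets that material.

After washing, though, the cell spends five days with little further supply. Ingested EGFP enters endosomes, where acidity dims it and proteases degrade it. An infected cell, meanwhile, reverse transcribes and integrates the genome and keeps making fresh EGFP. To erase the subset difference, carried-in protein would have to keep about 100 of every 10,000 plasmacytoid cells above the gate for five days. That could be a concern a few hours after exposure, but is unlikely this late, especially as plasmacytoid cells are generally the less avid at bulk uptake. A reverse transcriptase inhibitor well would confirm this, but I would not expect it to change the numbers.

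I also consider whether the cell is still healthy when measured. Plasmacytoid cells die quickly without support, but they have IL-3, and the myeloid cells have GM-CSF. Scatter gating will admit a few dying, autofluorescent cells, yet the controls put that background at only 2 per 10,000. Virus exposure would have to raise it about 25-fold to account for even the myeloid signal. The cells may mature and make interferon along the way, but that is part of their susceptibility under these conditions.

I would report about 1.5% infected for plasmacytoid cells and 0.5% for myeloid cells, a threefold difference. Subtracting background gives 1.48% and 0.48%, or 3.1-fold, which is effectively the same. I would describe these as the percentage of scatter-gated viable cells expressing EGFP on day 5, averaging the duplicates and showing the six paired donor values.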